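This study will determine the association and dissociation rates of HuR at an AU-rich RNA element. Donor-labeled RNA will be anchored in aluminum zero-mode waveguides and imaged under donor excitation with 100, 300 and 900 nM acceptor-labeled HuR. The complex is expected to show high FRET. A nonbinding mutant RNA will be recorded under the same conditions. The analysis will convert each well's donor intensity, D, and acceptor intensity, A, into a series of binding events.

**Classification.** Frames will be scored as M = A × (D − D0)², where D0 is the median of that molecule's upper donor plateau. Beforehand, intensities will be corrected for background and bleed-through, and donor blinks and bleaching will be excluded. Each trace will receive one threshold, placed between its near-zero baseline and its clearly anticorrelated events. Frames above it will count as bound. Raw scores will not be pooled across wells.

**Rationale.** HuR adhering to the waveguide can contribute fluctuating acceptor emission despite donor-only excitation. An efficiency cutoff, or a two-state hidden Markov model fitted to efficiency, would mistake this for binding and fuse neighboring events, distorting both rates. Adhering protein leaves the donor unchanged, so M remains near zero.

**Validation.** Because the score has no established error rate, calls will be inspected against both channels, starting with the least steady acceptor baselines. The mutant must yield essentially no events with labeled HuR present. If binding is simple, the association rate should rise in proportion to concentration while bound lifetimes remain constant.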